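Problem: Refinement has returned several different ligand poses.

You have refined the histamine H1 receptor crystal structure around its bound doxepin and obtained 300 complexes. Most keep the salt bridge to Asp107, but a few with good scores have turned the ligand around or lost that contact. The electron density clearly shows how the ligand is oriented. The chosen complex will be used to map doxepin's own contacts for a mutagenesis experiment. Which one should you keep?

Solution: Filter by ligand RMSD to the crystal, require the salt bridge, and take a well-scoring survivor with sound protein geometry.

Such filtering is risky when the ligand will be removed and other compounds screened against the empty pocket. A flipped pose can then leave the best screening model, so varied poses need benchmarking. Your model, however, must show which residues doxepin itself touches. The pose is the very thing you will use, and the density is direct evidence for it. Discard the complexes that contradict it and plan your mutations as usual.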